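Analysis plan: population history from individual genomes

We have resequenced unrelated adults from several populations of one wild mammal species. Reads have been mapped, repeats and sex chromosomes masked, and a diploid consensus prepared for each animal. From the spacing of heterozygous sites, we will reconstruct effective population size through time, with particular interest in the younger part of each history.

Each genome will go through PSMC three times, changing only `-p`: `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. Splitting the first interval can remove a false recent peak in one animal and create one in another, so a single setting may spoil some curves. The unsplit run is essential because both split runs can share an artifact.

We will overlay each animal's curves and retain the pattern that minimizes extreme single-interval spikes, even if animals end up with different patterns. Rises spanning several intervals will not count against a pattern, and every choice will be reported.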